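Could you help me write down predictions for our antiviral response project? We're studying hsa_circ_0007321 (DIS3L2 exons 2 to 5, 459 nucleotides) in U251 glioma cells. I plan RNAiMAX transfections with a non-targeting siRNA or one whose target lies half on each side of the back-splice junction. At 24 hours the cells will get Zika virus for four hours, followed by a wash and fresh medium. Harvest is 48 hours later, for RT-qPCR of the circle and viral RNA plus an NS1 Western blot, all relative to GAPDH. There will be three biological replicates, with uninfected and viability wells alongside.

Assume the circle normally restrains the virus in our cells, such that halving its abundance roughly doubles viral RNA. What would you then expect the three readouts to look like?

The circle assay, given divergent primers, responds to the back-splice junction, while the viral assays respond to accumulated viral RNA and cell-associated NS1, whatever caused them to change.

The main alternative cause is silencing of linear DIS3L2, which shares these exons and encodes an exonuclease that could plausibly affect infection. However, the linear message offers only about ten contiguous matching bases at either site. Efficient Argonaute cleavage needs pairing through both the seed and the centre of the guide, which a centred junction design gives to the circle. Weak seed-mediated repression remains possible, but is unlikely to remove enough DIS3L2 protein to double viral RNA. A qPCR outside exons 2 to 5 on the same cDNA should show the parent message essentially unchanged.

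Cell loss could also distort signals expressed relative to GAPDH. To mimic the effect, GAPDH per recovered cell would have to halve specifically in the knockdown group. That is unlikely with matched transfections, and the viability wells should reveal injury on that scale. If the circle had no antiviral role, its signal would fall while viral RNA and NS1 stayed near control levels.

Under the stated assumption, the circle should fall and both viral readouts should rise relative to infected non-targeting controls. Knockdown ordinarily persists through the 72 hours to harvest, so a rough expectation is 25 to 50% of the circle remaining, or a normalised Ct one to two cycles later. Viral RNA should be about doubled, one cycle earlier, at half depletion, and perhaps three- to fourfold higher with deeper depletion if the relationship continues. The NS1 band should be stronger, though not necessarily in proportion, since some NS1 is secreted and blots are semiquantitative. Uninfected wells should show the knockdown without viral RNA or NS1.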